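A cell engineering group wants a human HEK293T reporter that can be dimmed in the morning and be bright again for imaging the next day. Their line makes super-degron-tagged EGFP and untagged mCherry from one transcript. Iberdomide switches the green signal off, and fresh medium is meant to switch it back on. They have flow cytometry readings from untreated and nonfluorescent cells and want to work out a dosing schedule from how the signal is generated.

Green fluorescence combines background with reporter abundance, while mCherry tracks expression. Thus R = (EGFP − background)/mCherry, using geometric means of mCherry-positive cells, and relative abundance is P = R/R(vehicle).

Abundance follows dP/dt = s − (k + d)P, where s is synthesis, k is ordinary turnover and d is drug-driven degradation. Because d saturates, extra drug eventually adds little. In mouse cells, 10 nM is already nearly as fast as 1 μM.

If washing set d to zero with s and k constant, P would climb steadily. Yet after 0.1–1 μM, mouse cells brighten at 3 h and dim by 6 h despite rewashing. Retained drug might explain this, though that is unproven. After 10 nM, they regain about 70% within 3 h and keep it overnight. Dose must therefore be chosen from measured recovery.

Human cells can be 10–100 times more sensitive, so try 0.1, 0.3, 1, 3 and 10 nM for 6 h. Wash vehicle wells equally, retain continuously treated controls, and read before dosing and 0, 3, 6 and 24 h after washout. Choose the lowest dose giving sufficient dimming with P(6) and P(24) near or above P(3).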